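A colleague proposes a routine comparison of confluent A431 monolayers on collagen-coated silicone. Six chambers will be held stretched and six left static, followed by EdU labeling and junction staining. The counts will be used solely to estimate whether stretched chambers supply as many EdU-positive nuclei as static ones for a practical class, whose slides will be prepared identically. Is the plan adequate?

Extra groups matter when the aim is to isolate the junctions' influence on growth. In A431, that influence can stay hidden until focal adhesion kinase is inhibited, and because labs' findings disagree, such a project should check vehicle and inhibitor pairs side by side.

Here the counts only predict what identically prepared class slides will contain. That depends on the net effect of stretch, whichever pathways produce it, and this plan measures it directly. Match the seeding and EdU timing, count labeled nuclei per chamber, and proceed with the twelve chambers.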